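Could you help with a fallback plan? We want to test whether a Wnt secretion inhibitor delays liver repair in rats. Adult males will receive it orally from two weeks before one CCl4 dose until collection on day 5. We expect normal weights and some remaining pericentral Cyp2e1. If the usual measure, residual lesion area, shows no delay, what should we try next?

Your treatment begins before the challenge, and only a surviving marker suggests that the challenge will still work. Markers can outlast the ability they represent, because that ability has other requirements. Certain bacterial mutants still clear milk agar with one enzyme while lacking another that they need to live on the protein.

Your rats might likewise stain for Cyp2e1, which activates CCl4, yet lose few cells. Smaller starting lesions would then hide slow repair.

Mice whose endothelial Wnt secretion is removed beforehand by Wls deletion can show no detectable injury despite residual Cyp2e1. I can only suspect this in drug-treated rats, especially as other mouse zonation mutants have reduced or unchanged injury. So measure ALT/AST and necrosis on days 1 and 2, with and without pretreatment. For the repair experiment, give CCl4 first and start the inhibitor afterwards. Include inhibitor-only rats, and confirm comparable initial injury before reading anything into day 5.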